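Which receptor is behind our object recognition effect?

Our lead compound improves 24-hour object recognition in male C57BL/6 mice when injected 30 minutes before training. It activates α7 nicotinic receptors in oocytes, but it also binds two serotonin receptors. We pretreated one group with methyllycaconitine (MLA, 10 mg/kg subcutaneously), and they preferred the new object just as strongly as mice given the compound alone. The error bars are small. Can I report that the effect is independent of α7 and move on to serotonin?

Not yet, because most brain α7 receptors may have remained available. MLA enters the brain poorly, and your dose may occupy only about a sixth of them. Under simple competition, occupying a fraction f raises the agonist concentration needed by 1/(1 − f). That is just 1.2-fold here, against 50-fold at 98% occupancy. Some agonists improve memory using well under a fifth of the receptors, so your result could look the same whether α7 matters or not, however small the error bars.

Repeat the experiment with a blocker chosen by measured brain occupancy.

1. Try NS-6740, a silent agonist that desensitizes α7 with little channel opening. Expect near saturation in mice at 10 mg/kg subcutaneously.

2. Confirm that it inhibits your compound's α7 currents, and test it on both serotonin receptors. It inhibits 5-HT3A at micromolar concentrations.

3. Measure occupancy in about four separate mice per dose, using your behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract nonspecific binding defined with excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Check stability across incubation times, since dissociation lowers the estimate.

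4. Give a nearly saturating dose 10 minutes before a low, reliably effective dose of your compound, and train 30 minutes after the compound.

5. Show that the blocker alone alters neither memory nor exploration, and that it blocks a known α7 agonist on this schedule.

Losing the effect then supports α7, while keeping it argues against α7 channel activation. Knockouts help cover signaling that NS-6740 might spare.

The low MLA estimate rests on thin evidence and results differ between labs, so include MLA in step 3. For now, report that MLA did not reduce the effect, but that brain blockade was unverified and α7 remains possible.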